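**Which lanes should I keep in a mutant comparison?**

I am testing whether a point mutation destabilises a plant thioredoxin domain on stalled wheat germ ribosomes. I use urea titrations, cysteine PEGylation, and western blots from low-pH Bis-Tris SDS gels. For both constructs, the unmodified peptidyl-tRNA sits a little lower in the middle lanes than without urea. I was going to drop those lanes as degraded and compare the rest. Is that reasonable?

**Best answer:** Keep those lanes and run an RNase A control. Repeat the series without PEG reagent, digest half of each sample after incubation, and load both halves. Peptidyl-tRNA can run faster after intermediate urea treatment, even in SDS. If digestion gives level free-chain bands, your dip depends on tRNA and should not be scored as degradation or unfolding. Box each band where it actually lies and compare labelled fractions. If unevenness persists, investigate incomplete digestion, proteolysis or gel distortion. Test both constructs, since the evidence comes from only one protein system.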